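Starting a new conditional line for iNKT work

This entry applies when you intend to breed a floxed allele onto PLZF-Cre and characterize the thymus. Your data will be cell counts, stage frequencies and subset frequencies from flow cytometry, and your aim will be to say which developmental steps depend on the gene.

1. Pilot a few mice before predicting anything. With Il2rb, this driver acts late, misses some cells and leaves some receptor, and iNKT populations look normal despite a severe germline defect. Other alleles may or may not follow suit.
2. Stain the target protein at stages 0 to 3 in conditional mice and Cre-negative littermates. A pooled iNKT gate would conceal the rare early cells.
3. Include a background control, because even cells without the protein give a signal.
4. If there is a deletion reporter, score it by stage and compare positive with negative cells in each mouse. This separates failure to delete from protein that outlasts deletion.
5. Calculate (deleted − background) / (stage-matched control − background) from the intensities. This gives the fraction of protein left, which genotyping cannot supply.
6. Choose the next experiment. If nearly all cells lack protein before your step, proceed with the full cohort. Otherwise, normal counts would show only tolerance of partial loss, so first try CD4-Cre, stained likewise, or mixed knockout and wild-type marrow chimeras.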